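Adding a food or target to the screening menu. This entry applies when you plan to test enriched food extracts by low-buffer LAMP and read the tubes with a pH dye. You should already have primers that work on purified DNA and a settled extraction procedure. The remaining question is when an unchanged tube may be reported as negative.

1. Allow a day or two to check every target in that food. One primer set can amplify without clear colour despite good results on purified DNA and from neighbouring targets. The evidence is limited to a Vibrio set with xylenol orange in autoclaved shrimp, so find out whether yours is affected.

2. Inoculate target-free food in replicate at five tenfold levels, from 1 to 10,000 CFU per 2.5 g, because heavy spikes alone can conceal poor sensitivity. Keep unspiked portions to reveal contamination.

3. Follow the routine enrichment and extraction exactly, so that the tubes receive what real samples would carry.

4. Test each extract by colour and by qPCR or buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min). Sharing extracts makes the detection limits directly comparable.

5. Compare the methods on naturally contaminated samples too, since spikes may behave differently. Approve colour alone only where both comparisons agree.

6. Retest colour negatives by the reference method for any target that falls short, as this recovers low-level positives. For targets awaiting validation, retest every negative that a decision rests on.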